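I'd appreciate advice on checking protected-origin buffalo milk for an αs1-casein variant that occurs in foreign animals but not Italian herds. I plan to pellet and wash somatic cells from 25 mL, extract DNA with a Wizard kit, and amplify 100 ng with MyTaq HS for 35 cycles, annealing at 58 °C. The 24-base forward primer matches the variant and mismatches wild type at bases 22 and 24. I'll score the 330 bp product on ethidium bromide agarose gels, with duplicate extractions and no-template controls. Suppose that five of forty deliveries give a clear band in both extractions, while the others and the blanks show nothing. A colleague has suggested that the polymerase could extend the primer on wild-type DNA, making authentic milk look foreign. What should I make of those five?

A false accusation with clean blanks could arise through the colleague's mechanism, since no-template controls cannot reveal priming on wild-type DNA. However, the primer mismatches wild type at its 3′ terminal base and again two bases upstream, which strongly suppresses extension. MyTaq HS lacks the proofreading activity that could trim those mismatches away, and its hot start limits mispriming during setup. Moreover, every delivery supplies roughly the same amount of buffalo DNA, so leakage sufficient for clear bands should appear widely, at least faintly. Thirty-five empty samples and five reproducible positives fit that explanation poorly.

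Contamination before the milk was split would also escape the blanks and duplicates. Stray traces are an unlikely source of repeated clear bands, although carryover in a shared tanker could matter when assigning responsibility.

The five are best read as containing the variant, and therefore milk from carrier animals, indicating foreign stock or ancestry given its absence from Italian herds. They should be flagged and traced to their suppliers. Before formal action, sequencing across the site with flanking primers, or genotyping the source animals, would provide confirmation. The bands do not measure the foreign fraction, and negative deliveries could still contain milk from foreign non-carriers.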